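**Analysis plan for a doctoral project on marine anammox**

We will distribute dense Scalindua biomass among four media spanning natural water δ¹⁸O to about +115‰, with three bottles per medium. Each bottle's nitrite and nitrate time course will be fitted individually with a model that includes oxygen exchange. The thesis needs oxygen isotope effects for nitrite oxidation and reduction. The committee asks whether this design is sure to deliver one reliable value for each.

The usual first move would be to average the twelve fits, but that could bury a trend. In these cultures, fitted oxygen effects shift by several per mil with the water label. Our design reveals this drift without curing it, so it cannot guarantee single values.

We will plot each effect, and the nitrate term derived from the fits, against water δ¹⁸O. We will pool only estimates that are precise, agree between waters and are informed by the data beyond their priors. All others will appear by water, with their range carried as uncertainty.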